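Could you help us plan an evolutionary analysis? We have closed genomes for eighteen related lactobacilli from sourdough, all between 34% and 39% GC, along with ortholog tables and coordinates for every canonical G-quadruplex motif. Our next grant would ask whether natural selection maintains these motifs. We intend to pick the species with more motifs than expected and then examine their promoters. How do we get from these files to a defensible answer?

The customary way to pick those species is to shuffle whole chromosomes, but that can badly understate the expected count. AT-rich genomes often carry their motifs in G-rich regions extending a kilobase or more. These regions generate many motifs by chance, and global shuffling averages them away. Most species picked that way could have no excess over their local composition.

1. Make 1,000 dinucleotide-preserving shuffles of each contig for reference. Do not substitute length × (GC/2)^12, which runs low for AT-rich DNA.

2. Make another 1,000 by shuffling inside non-overlapping 1-kb windows, again preserving dinucleotides, and putting the windows back in order. Choose your species from this comparison, because everything downstream rests on it.

3. Repeat at 200 bp to see how much the choice depends on scale. The best width is unsettled, and narrow windows may swallow real signal because a motif supplies its own guanines.

4. Scan both strands of all sequences identically. For each null, report the counts, log2((observed + 0.5)/(null mean + 0.5)), and p = (1 + shuffles reaching the observed count)/1,001.

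5. Leaving out the motifs, measure the density of runs of at least three guanines in 200-bp bins to 1 kb on either side. Divide by the genome average. Values staying well above one show why the reference shuffle misleads.

6. Find motif sequences that occur repeatedly within a genome, and see whether the surplus holds when each counts once.

7. Test selection separately, since even a surviving surplus cannot establish it. Align orthologous promoters from close relatives, and compare how often guanine runs stay intact inside motifs with how often other guanine runs do in those same promoters. Better retention inside motifs would support your hypothesis. Merely finding shared motifs would not suffice, because relatives inherit the surrounding sequence too.

In the proposal, call these predicted motifs, as none of this measures folding in cells.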